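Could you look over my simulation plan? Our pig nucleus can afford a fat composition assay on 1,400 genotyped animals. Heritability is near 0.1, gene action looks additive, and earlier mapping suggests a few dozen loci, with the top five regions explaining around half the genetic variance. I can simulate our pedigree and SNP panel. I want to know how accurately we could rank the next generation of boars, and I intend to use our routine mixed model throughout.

Test a tuned random forest alongside GBLUP, and make QTL number the main factor in your simulation. With about 50 QTL, a forest can win on a purely additive trait, and your small reference and low heritability favour it.

Each locus contributes 2p(1−p)a², where p is allele frequency and a is its effect. Because both vary, a few loci carry much of the variance. Trees can concentrate on nearby markers, while GBLUP gives all markers the same prior variance. Running only your routine model would hide that opportunity.

1. Cross 50, 100 and 5,000 QTL with heritabilities of 0.1 and 0.5 and references of 1,400 and 10,000 pigs. Nest smaller QTL and animal sets within larger ones.
2. Compare the variance explained by the top simulated regions with your mapping results. Your figures point towards the sparse end.
3. On a separate replicate, tune the number of markers tried per split and the minimum leaf size.
4. Fit both models to the same 20 or so replicates and predict a later generation.
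5. Correlate predictions with true breeding values. For each scenario, report the mean paired difference from GBLUP and its standard error, which is the standard deviation of the differences divided by the square root of the replicate count.
6. Regress true on predicted values. Expect a slope near one for GBLUP and above one for the forest, whose compressed predictions need rescaling before they enter an index.

Expect a modest gain at 50 QTL that may be gone by 100. Forest accuracy declines as loci are added, while GBLUP's stays nearly level. These thresholds rest on one simulation design, so let your own linkage disequilibrium and panel settle them. Include Bayesian variable selection before choosing a production model, because it also exploits sparsity.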